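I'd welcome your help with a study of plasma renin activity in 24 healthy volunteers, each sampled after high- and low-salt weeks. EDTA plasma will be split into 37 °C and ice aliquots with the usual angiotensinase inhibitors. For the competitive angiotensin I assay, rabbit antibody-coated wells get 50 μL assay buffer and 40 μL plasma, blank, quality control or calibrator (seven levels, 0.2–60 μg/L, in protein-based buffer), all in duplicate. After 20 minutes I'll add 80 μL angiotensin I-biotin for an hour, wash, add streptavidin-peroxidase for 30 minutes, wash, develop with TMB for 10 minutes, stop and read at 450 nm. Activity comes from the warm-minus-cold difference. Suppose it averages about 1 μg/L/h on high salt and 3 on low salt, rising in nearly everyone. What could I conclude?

Your colour signal reports how much biotinylated angiotensin I stays on the antibody, so anything that reduces tracer binding looks like more angiotensin I. Plasma contains things your calibrators lack, including abundant angiotensinogen and related peptides, which could cross-react or alter binding. However, each warm aliquot is compared with the same plasma kept on ice. A shared background largely cancels when you subtract the interpolated concentrations, and with no renin activity the two would read alike on either diet.

A matrix effect that changes the slope of the response would survive subtraction. If you recovered only 80% of the peptide, for example, both activities would be 20% low, but their ratio would hold. To manufacture your result, recovery would have to differ about threefold between diets within nearly every volunteer. The small changes in plasma protein and sodium after a week of altered salt intake make that implausible.

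I also considered whether chilling could activate prorenin and inflate the activity. That generally takes prolonged cold exposure of unfrozen plasma, and with prompt, matched handling it should be small and would not favour the low-salt samples. Any angiotensin I generated later on the plate should be similar in both aliquots and subtract out.

You could conclude that salt restriction raises plasma renin activity about threefold relative to high salt, an average increase of about 2 μg/L/h, consistently across these healthy volunteers. Both the direction and the values fit normal renin physiology. Report it as activity under your incubation conditions, since it depends on angiotensinogen as well as renin concentration. Spike recovery in plasma would help if you wanted to compare absolute values with another method, but the within-person conclusion stands as planned.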